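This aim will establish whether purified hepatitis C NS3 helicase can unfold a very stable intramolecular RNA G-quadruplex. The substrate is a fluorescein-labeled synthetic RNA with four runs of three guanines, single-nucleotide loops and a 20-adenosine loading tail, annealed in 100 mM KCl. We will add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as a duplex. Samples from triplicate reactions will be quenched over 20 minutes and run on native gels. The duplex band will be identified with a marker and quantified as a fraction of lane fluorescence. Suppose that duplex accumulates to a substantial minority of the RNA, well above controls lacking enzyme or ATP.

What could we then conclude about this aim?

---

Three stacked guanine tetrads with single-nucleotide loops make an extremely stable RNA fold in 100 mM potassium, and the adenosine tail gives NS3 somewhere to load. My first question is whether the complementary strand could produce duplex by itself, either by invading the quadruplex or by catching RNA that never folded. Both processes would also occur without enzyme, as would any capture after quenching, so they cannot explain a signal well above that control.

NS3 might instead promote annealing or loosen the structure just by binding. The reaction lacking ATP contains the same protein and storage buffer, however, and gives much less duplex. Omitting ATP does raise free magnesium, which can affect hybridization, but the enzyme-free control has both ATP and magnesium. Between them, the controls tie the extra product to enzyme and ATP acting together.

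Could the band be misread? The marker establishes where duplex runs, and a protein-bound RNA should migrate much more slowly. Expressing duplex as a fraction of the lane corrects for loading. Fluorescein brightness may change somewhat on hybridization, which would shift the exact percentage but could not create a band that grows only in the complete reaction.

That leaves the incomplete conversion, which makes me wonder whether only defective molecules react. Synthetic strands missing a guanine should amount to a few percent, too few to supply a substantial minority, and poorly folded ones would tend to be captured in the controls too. Yet a strand can have the correct sequence and still adopt a different stable structure. These guanine runs could also form tetrads with other strands during annealing. Such intermolecular quadruplexes are not limited to a few percent, and they might withstand the capture strand until NS3 pulls them apart. Their RNA would then run exactly with the duplex marker. Since most of the substrate never converts, all the intramolecular quadruplex could be sitting in the unreacted portion. That is only a possibility, but measuring product alone cannot exclude it. I need to know which starting species loses the material that the duplex gains.

The result would show ATP-dependent remodeling of some RNA without establishing that this intramolecular fold opens. I would quantify the fast monomer band, the duplex and any slower bands against total lane fluorescence from time zero onward, using a lithium-annealed sample to help identify them. A reproducible loss of monomer beyond the controls would support the aim. If that band stays flat, I would report no detectable intramolecular unfolding, however much duplex appears.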